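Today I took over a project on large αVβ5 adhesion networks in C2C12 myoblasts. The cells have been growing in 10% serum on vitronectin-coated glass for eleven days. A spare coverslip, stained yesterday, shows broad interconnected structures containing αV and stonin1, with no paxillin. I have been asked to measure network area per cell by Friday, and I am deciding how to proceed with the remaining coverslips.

I should fix the vitronectin cultures I have and measure them as planned. Vitronectin causes trouble when large networks are needed within one to three days, because they take about ten days to develop on it. With freshly seeded cells and this deadline, I would choose fibrillar collagen I. These cultures are already eleven days old and have networks, so replating would gain nothing. I will stain αV, stonin1 and paxillin, outline the interconnected regions that contain the first two but lack paxillin, and sum their area in each cell.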